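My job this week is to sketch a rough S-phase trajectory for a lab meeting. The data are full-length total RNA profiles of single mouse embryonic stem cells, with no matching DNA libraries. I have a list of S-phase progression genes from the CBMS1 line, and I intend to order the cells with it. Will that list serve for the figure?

These are mouse embryonic stem cells, so they match CBMS1 in both species and cell type. That is what decides whether I can borrow the list.

I would have reason to stop if I were relying on Seurat's default phases. Scored by themselves, CBMS1 cells whose DNA puts them in S mostly come out as G1, with the occasional S call marking early S and the occasional G2/M call marking late S. DNA takes priority there, and fitting expression against each cell's replicated fraction is a workable source of ordering genes. My list already comes from that approach.

I would also stop if these were human hTERT-RPE1 cells, because progression markers don't carry over between that line and CBMS1. In other mouse embryonic stem cell data like mine, however, the CBMS1 genes give a broadly similar trajectory. That agreement rests on expression without paired DNA sequencing, which is enough for a rough sketch.

I'll match the gene identifiers, order the cells with the existing list, check that Plk1 rises along the trajectory, and draw the figure.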